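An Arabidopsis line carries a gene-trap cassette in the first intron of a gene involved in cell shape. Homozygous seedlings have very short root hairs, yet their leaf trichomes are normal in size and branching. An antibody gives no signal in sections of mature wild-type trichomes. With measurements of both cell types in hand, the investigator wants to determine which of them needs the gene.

These measurements arise in two stages: splicing determines how much protein is made, and each cell turns that supply into growth. Let f be the fraction of normal supply produced by transcripts that bypass the cassette. In a simple model, a cell develops normally when f reaches its threshold, t.

Short root hairs imply f < t(root hair). Normal trichomes imply t(trichome) ≤ f. Dispensability means t(trichome) = 0, which follows only if f = 0. However severe the root defect is, it cannot establish that condition, and neither can more replicates.

We must therefore set f to zero. Make a heritable deletion of the coding sequence, confirm protein loss by immunoblot with a validated antibody, and measure both cell types beside trap and wild-type plants of matching age and accession. Keep heterozygotes separate. Abnormal trichomes now imply t(trichome) > 0. Leakage remains an inference until correctly spliced transcript and full-length protein are assayed in the trap.

The blank stain cannot replace this test, since it samples one plane at one age. Check it by imaging tagged protein throughout whole, developing trichomes.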